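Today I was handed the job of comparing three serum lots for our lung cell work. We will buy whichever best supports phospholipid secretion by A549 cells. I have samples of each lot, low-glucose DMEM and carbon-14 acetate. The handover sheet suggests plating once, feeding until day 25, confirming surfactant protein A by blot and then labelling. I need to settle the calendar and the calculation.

What would I be ranking on day 25? Unsplit cells that old secrete poorly, make hardly any phosphatidylglycerol and die in large numbers. I might buy the serum that lets the most membrane leak out. The blot wouldn't warn me, because surfactant protein A rebounds in failing cultures. I need the secretion peak, near day 7.

I'll plate 3,000 cells per square centimetre with each lot at 10%, feed on day 3, and go serum-free on day 5 with the acetate at 0.5 µCi/mL. Two days later I'll collect everything.

My score will be extracted lipid counts per millilitre of medium, times its volume, over cell protein. I'll recalculate per cell and run the cell lipids on thin-layer plates, looking at absolute counts as well as proportions. Each lot also needs an isotope-free well for annexin V and propidium iodide.

Day 7 is only approximate, and a lot that speeds growth could cause earlier crowding. I'll add harvests on days 4 and 10, each after 48 hours of label, before recommending a purchase.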